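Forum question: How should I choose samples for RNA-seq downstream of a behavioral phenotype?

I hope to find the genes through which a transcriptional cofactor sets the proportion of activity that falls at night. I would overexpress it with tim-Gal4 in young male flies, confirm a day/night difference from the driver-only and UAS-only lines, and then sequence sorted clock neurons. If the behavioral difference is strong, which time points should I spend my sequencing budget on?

Best answer: Only one of your three genotypes makes a Gal4-driven protein, which matters before you choose any time points. In young adult males, even β-galactosidase or luciferase expressed with tim-Gal4 changes the day/night balance, with no detectable effect on period or rhythm strength. You could spend the budget explaining a behavior that is not specific to your cofactor.

Make the confirmation run answer that question. Add UAS-lacZ and UAS-luciferase, each with and without tim-Gal4, match backgrounds where possible, and record everything together. Take each fly's mean activity in the 12-hour day (D) and 12-hour night (N), and compute (D − N)/(D + N). Measure every driven line's shift from its parental controls, then compare the cofactor's shift directly with those of the reporters.

A similar shift would not prove the cofactor inert, but it would leave the premise of your sequencing unsupported. Commit the money once the cofactor's effect clearly differs from the reporters', and use the activity profiles from that run to choose collection times.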